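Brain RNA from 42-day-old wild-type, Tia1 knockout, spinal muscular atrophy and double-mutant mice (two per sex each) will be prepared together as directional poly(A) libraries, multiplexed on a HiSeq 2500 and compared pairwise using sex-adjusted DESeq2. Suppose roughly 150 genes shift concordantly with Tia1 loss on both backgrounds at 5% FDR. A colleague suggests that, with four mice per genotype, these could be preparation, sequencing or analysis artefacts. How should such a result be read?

For a technical artefact to produce this result, it would have to follow Tia1 genotype, and do so in the same direction in two separate sets of animals. Each proposed source can be judged against that requirement.

The libraries are prepared together by one method, so there is no preparation batch that coincides with genotype. Biases from poly(A) selection apply to all sixteen samples, and an occasional poor RNA sample would affect only one of the two comparisons. Multiplexing likewise exposes the genotypes to the same sequencing conditions, while DESeq2 normalises for differences in depth. Sex is balanced and included in the model.

Four mice per genotype is a modest number, but its main cost is that small changes will be missed. DESeq2 shares information across genes to stabilise its variance estimates and is intended for experiments of this size. Its error control is approximate, and a list of 150 at 5% FDR might contain roughly seven or eight false entries. Here, however, each gene has appeared twice, in knockout versus wild type and in double mutant versus spinal muscular atrophy. Those comparisons share no mice, so chance hits in one would seldom recur in the other with the same sign. Using the same software for both gives no reason for noise to line up with genotype across so many genes.

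The result should therefore be read as a real, reproducible difference in brain gene expression associated with the Tia1 knockout, present with or without spinal muscular atrophy. A few individual genes may be false positives, and subtler changes will have been missed, but preparation, sequencing and analysis artefacts are not a credible explanation for the set. The roughly 150 genes can be taken forward for biological interpretation.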